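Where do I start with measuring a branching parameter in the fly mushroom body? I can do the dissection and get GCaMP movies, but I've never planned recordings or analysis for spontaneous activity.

Start with a pilot to see whether you have enough spontaneous activity, because Kenyon cells are very quiet, especially in explants. I'd use a head-fixed living fly.

- Express a fast indicator such as jGCaMP8m with OK107-GAL4, and image one plane of somata by two-photon at about 30 Hz.
- Record 15 to 20 minutes in each of five flies, with steady airflow and oxygenated saline. Finish with an odour to confirm responsiveness.
- Correct motion, segment, deconvolve and sum across cells, then fit multistep regression using mrestimator. Report the bin width and decay time alongside the branching parameter.
- Aim for well over 100 cells, since summing a few into slow frames can bias the estimate downward. The number needed in flies is uncertain, so refit random subsets and compare flies at one count where estimates level off.
- Check that shuffling frames abolishes the correlation.

If somata are nearly silent, try the calyx or lobes. Interpret either cautiously, since indicator decay and shared input can both mimic propagation.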